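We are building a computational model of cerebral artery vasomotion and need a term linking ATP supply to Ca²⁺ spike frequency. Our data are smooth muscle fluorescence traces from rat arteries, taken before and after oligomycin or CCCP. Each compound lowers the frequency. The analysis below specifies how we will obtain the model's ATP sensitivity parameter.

Fitting must wait, since assigning oligomycin's whole effect to ATP could inflate the parameter. Part, possibly most, may come from reactive oxygen species (ROS) generated when the synthase is blocked. Reports conflict, so we will check our own vessels.

Vehicle, oligomycin and CCCP will each be applied with and without the mitochondrial antioxidant MitoTEMPO (10 µM), alongside total ROS and superoxide measurements. We will compute 1 − after/before per animal. Inhibition removed by antioxidant will enter a separate oxidative term. The remainder will inform ATP sensitivity only if ROS were controlled and measured ATP fell. CCCP will also need a depolarization term.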